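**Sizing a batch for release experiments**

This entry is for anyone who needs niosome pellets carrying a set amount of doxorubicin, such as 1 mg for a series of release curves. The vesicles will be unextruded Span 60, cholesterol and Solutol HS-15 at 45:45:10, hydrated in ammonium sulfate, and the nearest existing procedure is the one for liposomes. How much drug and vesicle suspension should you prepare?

Load at room temperature in pH 9 Tris, and budget twice the drug you need in the pellet. The liposome conditions of 60 °C and neutral buffer capture only about a fifth, so they would require five times the target.

1. Gel-filter the vesicles into 0.1 M Tris, pH 9.0. Without heating, this gives about double the measured entrapment of PBS.
2. Combine nine volumes with one volume of 1 mg/mL doxorubicin in saline, giving the 0.1 mg/mL at which these yields apply.
3. Leave on the bench for 60 minutes. Heating would forfeit roughly half the yield, probably through loss of the gradient.
4. Save an aliquot, pellet the rest at 4 °C, and assay both total and supernatant drug. Pelleted drug equals total drug × (1 − supernatant concentration/total concentration).
5. Include no-gradient vesicles and a drug-only tube before describing release as coming from gradient-loaded cores. Much of the uptake in Tris needs no gradient and could be bound or precipitated material.

For a 1 mg target, prepare 18 mL of vesicles and 2 mL of drug stock.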